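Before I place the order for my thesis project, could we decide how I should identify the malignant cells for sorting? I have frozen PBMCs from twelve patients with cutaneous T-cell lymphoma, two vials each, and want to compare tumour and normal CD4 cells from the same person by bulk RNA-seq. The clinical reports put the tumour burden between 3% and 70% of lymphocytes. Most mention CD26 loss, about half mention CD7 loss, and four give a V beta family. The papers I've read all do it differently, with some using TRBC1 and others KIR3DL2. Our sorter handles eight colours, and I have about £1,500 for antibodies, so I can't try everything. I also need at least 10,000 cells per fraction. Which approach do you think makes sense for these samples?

I'd use TRBC1 and TRBC2 combined with each patient's CD26 or CD7 loss. Normal CD4 cells can lose either marker, so TRBC staining adds evidence of clonality and gives you a cleaner normal fraction. With TRBC1 alone, dim cells can be normal or belong to a clone of either isoform.

My eight colours would be CD3, CD4, TRBC1 (clone JOVI.1), TRBC2, CD26, CD7, CD45RO and a combined viability and CD8/CD14/CD19 dump. Give both TRBC antibodies and CD26 bright fluorochromes. Small vials should be achievable on your budget, but get quotes.

1. Titrate and rehearse on healthy frozen PBMCs, checking that your CD3 and TRBC antibodies stain well together.
2. Thaw one vial per patient with DNase, keeping the second in reserve. Find the abnormal CD4 population before looking at TRBC, allowing for dim CD3. Over 85% of one isoform supports clonality. Some tumours lack both.
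3. Sort tumour as the abnormal cells with the clone's TRBC status.
4. Sort normal cells as CD26-positive, CD7-positive cells with an isoform the tumour lacks. Take CD45RO-positive cells if numbers allow across patients, so you aren't largely comparing memory with naive cells.
5. Keep everything cold to limit activation, check purity on a spare aliquot, and collect into lysis buffer. Use the same low-input library kit throughout, processing pairs together.

At 3% burden, two million viable lymphocytes give about 30,000 tumour cells with 50% recovery. Normal cells in your high-burden patients may be scarcer, so expect to need their second vials.

Hold back some money for ambiguous cases. If TRBC2 is too expensive, confirm any TRBC1-dim population by V beta staining or clonality PCR before sequencing. A V beta antibody is also worthwhile if one of those four patients has a small clone buried among normal CD26-negative cells, though check for competition with the TRBC antibodies. KIR3DL2 helps when both CD7 and CD26 are retained, but its expression is too variable for my first choice.

Finally, run the reads through TRUST4 or MiXCR. One TCR clonotype should dominate each tumour fraction and be nearly absent from its partner, which checks your sort without using more cells.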